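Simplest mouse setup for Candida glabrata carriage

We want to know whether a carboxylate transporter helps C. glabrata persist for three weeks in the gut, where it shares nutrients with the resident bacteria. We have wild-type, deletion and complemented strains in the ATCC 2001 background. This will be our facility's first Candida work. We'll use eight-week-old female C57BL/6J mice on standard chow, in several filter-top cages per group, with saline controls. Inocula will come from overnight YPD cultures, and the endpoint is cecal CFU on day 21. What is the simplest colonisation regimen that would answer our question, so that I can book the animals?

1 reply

The usual way to get three weeks of carriage is a single gavage with antibiotics in the drinking water, because conventional adult mice tend to clear Candida. But those antibiotics would also remove bacteria that make acetate, lactate and other carboxylates and that compete with the yeast for sugars. You would be changing both your transporter's likely substrates and the reason for needing them. A mutant that persisted normally in that gut would tell you little about life among resident bacteria. Even a short pretreatment leaves a community recovering unevenly during your experiment.

Leaving the flora intact has its own cost, since ATCC 2001 may fall below detection well before day 21. If the wild type disappears, you cannot measure a defect in the deletion. I can't predict that reliably for your mice, and it is the uncertainty that should govern the booking.

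The other details concern me less. Overnight YPD doesn't resemble the gut, but all three strains start alike and will adjust long before the endpoint. Coprophagy lets cage mates reseed one another, but you already have several cages per group, so cage can serve as the experimental unit. Standard chow can bring in stray fungi, which your saline controls should reveal, and its fibre usefully feeds the fermentation you want to preserve.

I would use one oral gavage of about 10^8 washed cells, with standard chow and no antibiotics. Book only a wild-type pilot for now, say six mice across three cages, plating faeces on antibacterial agar on days 1, 3, 7 and 14 and cecal contents on day 21. Book the full comparison once most animals finish far enough above the detection limit to reveal a tenfold drop. If they clear it, this strain and host cannot support your three-week endpoint with intact flora, and you will have learned that from six animals. I'm fairly sure antibiotics would compromise your question, and much less sure that carriage will last without them.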